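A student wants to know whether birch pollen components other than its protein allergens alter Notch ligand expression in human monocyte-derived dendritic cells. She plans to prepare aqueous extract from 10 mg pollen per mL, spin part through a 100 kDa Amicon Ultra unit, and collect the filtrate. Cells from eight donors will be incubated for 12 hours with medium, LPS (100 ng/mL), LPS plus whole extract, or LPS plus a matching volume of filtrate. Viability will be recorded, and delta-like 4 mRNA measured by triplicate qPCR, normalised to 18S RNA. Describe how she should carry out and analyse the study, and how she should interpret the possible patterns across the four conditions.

Let's imagine that she finishes with healthy cells, clean qPCR controls and a filtrate that acts just like whole extract. She concludes that allergens are unnecessary, and she turns out to be wrong. Working backwards, we find that none of her controls checks what crossed the membrane. Bet v 1 is about 17 kDa and readily extracted into water, so even its dimer is far below a 100 kDa cutoff. We should expect much of it, along with other small allergens, in the filtrate. This is the likely outcome of the planned spin, and it defeats the intended comparison.

We also ask whether endotoxin, partly retained by the filter, could separate the two preparations. Against 100 ng/mL added LPS it is probably minor, and she can measure it in the extract.

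So we change the filter to a prerinsed 3 kDa unit and confirm depletion with a Bet v 1 immunoassay and a sensitive protein gel. We split each donor's cells across the four conditions, match volumes, include filtered buffer in the controls, and record viability at 12 hours. We then extract and DNase-treat RNA, reverse transcribe with random primers, and check that 18S is stable. We average the triplicates, compare ΔCt values paired across the eight donors, and report fold changes against LPS alone, including a direct comparison of extract with filtrate.

For interpretation, we first check that LPS induces delta-like 4 over medium. If extract and verified 3 kDa filtrate change that response equally, small components suffice without intact allergens. If only whole extract acts, the activity is retained or lost on the filter, which does not prove that it is an allergen. A weaker filtrate effect suggests mixed contributions or partial recovery, an effect of filtrate alone suggests opposing components or a filter artefact, and no effect of either means no detectable modulation at this dose and time. With the original 100 kDa unit, an active filtrate would show only that the activity passes that membrane, leaving the allergen question unanswered.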